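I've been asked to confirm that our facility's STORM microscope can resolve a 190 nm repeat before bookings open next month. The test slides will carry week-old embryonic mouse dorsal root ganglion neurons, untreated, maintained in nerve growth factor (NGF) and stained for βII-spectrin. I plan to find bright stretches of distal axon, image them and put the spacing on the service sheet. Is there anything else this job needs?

Would picking bright stretches mislead anyone? It would if I were judging protection by 10 µM jasplakinolide during NGF withdrawal. In these neurons, that drug preserves periodicity while leaving occasional stretches without spectrin staining, so I would select axons by tubulin and measure coverage separately.

But my slides are untreated, and my claim concerns the microscope. I'm saying nothing about how much of an axon carries a lattice, and good labeling makes a fair test of resolution. I'll choose well-stained distal stretches, autocorrelate their profiles and look for the peak near 190 nm.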